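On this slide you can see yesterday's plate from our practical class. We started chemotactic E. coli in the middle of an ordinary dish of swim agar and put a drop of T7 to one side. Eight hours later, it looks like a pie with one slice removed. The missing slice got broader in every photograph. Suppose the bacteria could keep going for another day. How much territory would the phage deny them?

Notice that nobody is eating the attractant in that slice. The gradient therefore points into it, and the neighboring fronts follow. Given room, they can meet again, carrying a slim, stable infection that leaves just a thin trail. Laying a ruler along today's edges would exaggerate the loss. Instead, film a 24-cm plate for two days and see whether the gap levels off while infection keeps pace. If you simulate it, give infection sequential stages and treat food and attractant separately, or your computer may repeat the ruler's mistake.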